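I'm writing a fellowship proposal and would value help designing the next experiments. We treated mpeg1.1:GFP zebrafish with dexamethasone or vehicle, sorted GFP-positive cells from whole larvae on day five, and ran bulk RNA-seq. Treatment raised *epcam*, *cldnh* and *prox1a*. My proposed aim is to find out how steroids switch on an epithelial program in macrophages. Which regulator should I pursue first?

Before choosing a regulator, find out whether macrophages contain those transcripts. All three genes mark metaphocytes. Like dendritic-like cells, NK-like cells and neutrophils, metaphocytes transcribe *mpeg1.1* in five-day larvae and pass a clean GFP gate, even with autofluorescence excluded.

If treatment reduced macrophage recovery, metaphocytes would supply more of the RNA. Doubling their share roughly doubles any transcript confined to them, without any gene being induced.

I would organize the aim this way:

1. Sequence single GFP-positive cells from replicate treated and vehicle pools. Identify each population using several markers beyond your three genes, including *mfap4* for macrophages.
2. Compare population proportions between treatments.
3. Add up counts from macrophages alone for each pool, and repeat the differential expression test.
4. Use in situ hybridization to see whether *epcam* and *cldnh* appear in *mfap4*-positive cells after treatment.

Pursue regulators if the increase holds within independently identified macrophages. If it disappears and the metaphocyte share rises, build the aim around cell composition. Meanwhile, present your preliminary data as profiles of mpeg1.1-positive cells.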